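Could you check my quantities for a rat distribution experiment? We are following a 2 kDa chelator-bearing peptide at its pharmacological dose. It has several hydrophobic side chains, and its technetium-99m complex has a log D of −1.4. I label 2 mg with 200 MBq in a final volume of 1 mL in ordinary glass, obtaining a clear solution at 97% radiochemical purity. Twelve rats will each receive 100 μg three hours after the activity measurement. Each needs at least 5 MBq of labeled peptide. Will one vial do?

A quick division would promise 10 MBq per rat, which overstates the dose because it omits decay and purity. With those included, you will have about 6.9 MBq per rat, so one vial is still enough.

Binding to glass becomes a serious concern when a vial holds only a few micrograms of a peptide like yours. At that scale the wall can take most of the product, even if the complex is hydrophilic. Your vial holds 2,000 μg, so losing several micrograms would change the concentration by well under one percent. Keep your glassware and follow the ordinary procedure.

1. Set the injection volume from the peptide dose. At 2 mg/mL, 100 μg occupies 50 μL. Twelve doses use 600 μL, leaving 400 μL for quality control, counting standards and dead space.

2. Calculate the decay factor. Technetium-99m has a half-life of about six hours, so after three hours the factor is 0.5^(3/6), or 0.707.

3. Calculate the labeled peptide in each dose. It is 200 MBq × 0.05 × 0.97 × 0.707, or about 6.9 MBq.

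4. Check your time margin. Each portion starts with 9.7 MBq of labeled peptide and reaches 5 MBq after roughly 5.7 hours. A short delay is acceptable provided that the complex remains stable, so perform your normal purity check before dosing.

5. Measure what each rat receives. Read the syringe when loaded and again after injection, correct both readings to a common time, and subtract.

6. Prepare a counting standard from the same solution, and express the decay-corrected tissue activities as percentages of the administered dose.

Your initial molar activity is 200 MBq divided by 1000 nmol, or 0.2 GBq/μmol. That low value is appropriate because you want to follow the peptide at a pharmacological dose. You need no additional formulation work.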